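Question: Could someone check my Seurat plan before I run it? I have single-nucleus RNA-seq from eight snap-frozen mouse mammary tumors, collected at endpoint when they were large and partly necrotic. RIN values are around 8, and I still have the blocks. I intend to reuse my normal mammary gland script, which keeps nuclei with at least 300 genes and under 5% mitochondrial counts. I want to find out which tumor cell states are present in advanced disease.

Best answer: Change the 5% line. It suits healthy gland, where mitochondrial reads in a nuclear preparation usually indicate poor isolation. In tumors that were already dying in the mouse, profiles can be rich in those reads despite good RNA, and they may include much of the cancer.

After ambient RNA correction and doublet removal, keep your gene floor, add a floor of roughly 500 UMIs and raise the mitochondrial limit to about 50%. For each mouse, tabulate what 5%, 10% and 20% would have cost you. Run SCTransform with mitochondrial percentage regressed out, then cluster. If a mitochondria-rich group remains, subcluster it and check lineage, proliferation and inferred copy number.

Your RINs argue against degradation, but your blocks offer a better test. Stain sections for cleaved caspase-3, since that signal cannot come from isolating nuclei. Retain the populations this evidence supports, and remove gene-poor clusters with no identity.

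The 50% figure has little validation behind it, so compare your cell states with and without the extra nuclei. If the signal simply follows your worst preparations, tighten the limit again.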